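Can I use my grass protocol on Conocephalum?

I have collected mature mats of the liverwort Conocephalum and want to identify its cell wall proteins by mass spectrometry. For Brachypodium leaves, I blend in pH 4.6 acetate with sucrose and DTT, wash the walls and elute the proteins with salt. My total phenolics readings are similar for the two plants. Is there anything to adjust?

Best answer: Try a spare piece first. Its relative Marchantia can give nearly black extracts despite having Brachypodium-like phenolic totals. DTT works poorly in acid, and oxidized phenolics can attach to proteins and hinder identification.

If your piece darkens, start afresh with 10 mM tris(2-carboxyethyl)phosphine (TCEP), which stays active in acid, plus 20 mM DTT and about 1% polyvinylpolypyrrolidone. Restore pH 4.6, then blend. The order matters, since gel filtration cannot remove the color later. This advice rests on Marchantia alone, so confirm that your extract lightens. If it never darkened, keep your protocol.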